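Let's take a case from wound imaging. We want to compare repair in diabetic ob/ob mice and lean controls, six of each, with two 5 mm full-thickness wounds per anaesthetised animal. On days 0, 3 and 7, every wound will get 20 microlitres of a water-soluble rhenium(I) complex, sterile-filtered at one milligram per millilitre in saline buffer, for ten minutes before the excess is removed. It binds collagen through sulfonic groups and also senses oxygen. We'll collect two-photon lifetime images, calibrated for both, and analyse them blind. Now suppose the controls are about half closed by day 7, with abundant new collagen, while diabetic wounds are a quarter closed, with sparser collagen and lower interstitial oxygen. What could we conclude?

I'll follow the probe first. Each application supplies 20 micrograms, and much of that leaves when the excess is removed. The remainder binds exposed collagen, escapes in exudate or enters the circulation in tiny amounts. Could it be slowing repair? A water-soluble, sulfonated complex should enter cells poorly, and most new collagen is laid down between applications. It could generate singlet oxygen when excited, but two-photon excitation confines that to a small part of the wound. To create this difference, it would need to harm diabetic wounds substantially and selectively. Both groups receive the same dose, the controls are closing and making abundant collagen, and ob/ob mice heal slowly without any probe. A small shared effect remains possible, but it is an unlikely explanation for the gap.

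Next, the probe has to reach the collagen. Exudate or slough could hold it back and make diabetic fibres seem sparse. That would chiefly reduce brightness, though, to which calibrated lifetimes are fairly insensitive while there is enough signal. It also couldn't explain the slower closure, which doesn't depend on staining.

Finally, I follow the oxygen from lungs and air to the imaged layer. Obese mice can hypoventilate under anaesthesia, which could exaggerate their deficit, while air reaching the wound surface would tend to narrow it. With comparable breathing, temperature and imaging depth, I would expect these to alter the size of the difference more than its direction, given the impaired wound perfusion in this model.

I would conclude that ob/ob wounds repair more slowly, with about half the closure of controls at day 7, less new collagen and lower interstitial oxygen in the imaged tissue under anaesthesia. The probe is unlikely to have produced that pattern. The comparison doesn't establish that low oxygen causes the delay, or separate diabetes from obesity and leptin deficiency.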